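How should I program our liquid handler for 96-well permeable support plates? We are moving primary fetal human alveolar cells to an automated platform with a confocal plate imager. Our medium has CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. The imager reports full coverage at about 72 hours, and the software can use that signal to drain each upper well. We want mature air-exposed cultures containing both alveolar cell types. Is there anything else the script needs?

Change the trigger for draining. Coverage tells you that the type I-like sheet has formed, but type II cells build up on that sheet over the following days, and they build up better under liquid. Draining at 72 hours would leave the whole plate with fewer of them. Smaller wells and automated feeding give you no reason to skip that growth period.

I would program the run this way.

1. Dispense 50,000–60,000 cells/cm² onto membranes coated with growth factor-reduced Matrigel.
2. Exchange medium in both compartments every 48–72 hours through day 14, regardless of the coverage signal. Keep your formulation throughout, since the cells can turn spindle-shaped in standard supplier medium even while submerged.
3. Drain the upper wells on day 14 and switch to basal exchanges. This stage preserves the type II population while the layer matures.
4. Release plates for assays between days 21 and 28. If platform time is scarce, a week submerged plus a week in air is workable.

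Before committing a new lot, run a calibration plate. Fix submerged wells on days 3, 7, 14, and 21, and label HTII-280, HTI-56, and nuclei. Acquire z-stacks so that you capture cells sitting above the sheet. Have the software report 100 × HTII-280+ cells / total nuclei, plus counts per area to reveal cell loss. Set the drain date where the type II curve flattens, probably near a tenth of all cells. Don't classify on pro-SP-C or SP-B, which would flag nearly every immature cell.

Also reserve wells that are drained at confluence and wells that are never drained, and harvest them with the rest. Comparing cell counts, junction images, and phosphatidylcholine will separate the effect of air from that of age. The schedule has not been widely validated, so let those wells confirm it in your format.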